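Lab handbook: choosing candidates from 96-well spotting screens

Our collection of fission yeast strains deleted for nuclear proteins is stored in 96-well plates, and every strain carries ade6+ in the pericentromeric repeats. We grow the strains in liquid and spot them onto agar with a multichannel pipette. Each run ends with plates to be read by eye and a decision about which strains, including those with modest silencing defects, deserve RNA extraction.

Differences between spots arise because weakened silencing lets cells express ade6+, so they accumulate less red pigment and grow better without adenine. These two signs are about equally useful only when the defect is severe.

1. Spot equal cell densities four times on adenine-free PMG with other required supplements, and on PMG with adenine. The second plate exposes general sickness.
2. Include wild type, clr4Δ and sir2Δ, and incubate at 32°C for around five days. Read when sir2Δ outgrows wild type, since mild defects are then visible.
3. Rate adenine-free growth as strong, intermediate, marginal or wild type, and take both upper classes in full. Middling growth is several times likelier than middling colour to mark a known silencing gene.
4. Neither demand a colour change nor add spots for being pink. The first can lose real mutants, and the second dilutes the list.
5. Calculate the share of known silencing genes in each growth and colour class, going further down if they keep appearing. The cutoff rests on little evidence and needs this local check.
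6. Confirm deletions by PCR and look for at least doubled native centromeric RNA, because some hits affect only the reporter.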